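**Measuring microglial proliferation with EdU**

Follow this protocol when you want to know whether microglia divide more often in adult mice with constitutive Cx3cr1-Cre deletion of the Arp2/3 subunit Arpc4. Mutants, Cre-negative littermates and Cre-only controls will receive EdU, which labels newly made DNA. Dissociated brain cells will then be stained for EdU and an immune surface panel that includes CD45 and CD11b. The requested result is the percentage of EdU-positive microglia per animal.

1. **Define the parent population without requiring bright CD11b.** Use live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G. Microglia in these adult mutants are reactive but still CD45-low, and they fall into CD11b-high and CD11b-low groups. The standard CD45-low, CD11b-high gate would measure division in only one.
2. **Do not require P2RY12 or TMEM119.** These microglial markers also decrease in the mutants, so they would bias the denominator again.
3. **Examine all CD11b intensities against controls stained alongside.** This reveals the mutant-only population. For background, start by trying a tube without anti-CD11b. Compare CD45 too, and check the identity of any brighter cells.
4. **Confirm CD11b loss in sections.** Validate the microglial marker IBA1 against nuclear PU.1 in each genotype, then score CD11b within IBA1-positive cells, so that unstained cells still count.
5. **Calculate labeling separately for each group.** The dim group might include macrophages of another origin, which pooling would obscure. For every mouse, report 100 × EdU-positive cells ÷ all cells in that group, together with the group's share of the parent population.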